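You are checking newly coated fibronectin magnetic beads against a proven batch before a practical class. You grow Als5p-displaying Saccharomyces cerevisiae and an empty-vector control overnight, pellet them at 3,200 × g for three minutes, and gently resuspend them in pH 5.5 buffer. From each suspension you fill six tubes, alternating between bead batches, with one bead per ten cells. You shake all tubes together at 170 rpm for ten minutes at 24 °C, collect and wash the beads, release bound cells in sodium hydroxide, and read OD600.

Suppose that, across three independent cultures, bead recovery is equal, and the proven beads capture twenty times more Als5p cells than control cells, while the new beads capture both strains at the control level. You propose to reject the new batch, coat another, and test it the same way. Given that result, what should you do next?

A twentyfold difference on the proven beads tells me that the cells displayed working Als5p and that the buffer, shaking and readout allowed me to see it bind. Pelleting and resuspension could affect adhesion, since Als5p responds to shear and makes cells aggregate, but both bead batches received cells from the same suspension. Whatever that handling did, it left them able to stick to good beads.

Could I have treated the new beads' tubes differently without meaning to? Yeast settle, and clumps settle faster, so filling one batch's tubes first might have given them a different share of cells. Alternating the tubes spreads that drift across both batches, and shaking them together gives them the same time, temperature and agitation. A stray pipetting error would hardly erase binding on the same batch in three independent cultures.

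Losing beads during washing would matter more, because their cells would go with them and the low reading would mimic a poor coating. Equal bead recovery rules that out. OD600 is a rough measure at low cell numbers, so I might be missing a little residual binding, but binding too weak to distinguish from the control is useless for this class. Nor is it plausible that the new beads captured plenty of cells and then held them through sodium hydroxide, which disrupts protein binding and released cells from the proven batch.

That leaves the new beads themselves. I cannot tell whether too little fibronectin attached or whether it attached in a damaged or inaccessible form. Measuring the protein on them might separate those possibilities, but neither answer would make this batch usable, and a second coating will show whether the failure recurs. Changing the assay would cost time and disturb a comparison that already works.

I am confident that the batch is faulty, although I cannot promise the next will succeed. I will reject it, coat another, and test that against the proven beads in exactly the same way.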